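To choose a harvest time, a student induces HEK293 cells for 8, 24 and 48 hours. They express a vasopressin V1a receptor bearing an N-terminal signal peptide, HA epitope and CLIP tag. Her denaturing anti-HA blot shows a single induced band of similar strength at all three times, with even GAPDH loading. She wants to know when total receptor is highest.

**Has total receptor plateaued by 8 hours?**

She cannot tell. Anti-HA can miss such a construct's predominant mature, N-glycosylated form despite denaturation, so receptor could be accumulating unseen.

**What should she measure?**

She should probe with anti-SNAP/CLIP and calculate background-subtracted (mature + immature) / GAPDH. Both bands should be absent from parental cells, and about 6 µM tunicamycin throughout induction should replace the slower, mature band with the faster one.

**Is anti-HA always unsuitable?**

No, the evidence is narrow. She can use it if both antibodies show matching patterns on identical lysates.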